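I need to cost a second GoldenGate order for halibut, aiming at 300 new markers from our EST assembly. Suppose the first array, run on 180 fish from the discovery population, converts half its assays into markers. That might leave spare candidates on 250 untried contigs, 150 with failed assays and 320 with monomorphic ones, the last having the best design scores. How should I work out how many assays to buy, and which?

You would be carrying a success rate from a fresh pool over to one partly sorted by earlier results. That is safe where the sorting reveals nothing about the next attempt. Where it has exposed weak evidence that the next attempt also relies on, the old rate is too hopeful.

Your 150 failures were probably sorted by local accidents, such as an intron interrupting an oligo site. Your 320 monomorphic contigs were sorted by an incorrect prediction, and the reads responsible probably support their spare candidates too. Buying the 600 best-scoring assays would favour just those contigs and leave you around 50 markers short.

Cost each history separately. Failure barely follows a contig to a new site, so apply your first array's yield to both failed and untried contigs. Monomorphism follows it strongly, so apply about two-thirds of that yield there, whatever the design scores.

Order all 250 untried and all 150 failed contigs first, steering clear of the old oligo positions. Those 400 assays should give about 200 markers. The remaining 100 must come from monomorphic contigs at about three assays each, bringing the order to roughly 700. The two-thirds factor is only thinly supported, so if the target is strict, pilot each category and revise the quantities from its assay success and polymorphic fraction before buying the rest.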